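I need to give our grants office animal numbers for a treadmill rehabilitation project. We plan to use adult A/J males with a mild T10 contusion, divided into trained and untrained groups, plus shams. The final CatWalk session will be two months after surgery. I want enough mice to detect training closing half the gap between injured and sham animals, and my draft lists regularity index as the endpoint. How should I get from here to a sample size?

The calculation needs a gap for training to close, and my draft endpoint may offer none. At this point after mild contusion, regularity index doesn't clearly separate injured A/J males from shams, although their Basso Mouse Scale scores remain below normal. Swapping to print position won't help. Shams already have abnormal placement and regularity of around 50%, which probably hides the effect on placement and possibly that on regularity. I could pay for a large study and still dismiss a useful therapy.

So the endpoint comes first.

1. I'll plan around girdle support, meaning time on both forepaws or both hindpaws alone, and four-paw support. Both detect this injury in A/J males.
2. Before pilot surgery, I'll record at least three uninterrupted crossings each from a few mice, with speeds, alongside C57BL/6 if I can borrow some. After checking paw labels, I'll see whether poor scores occur only in slow runs or persist at matched speeds, which would point to a strain difference.
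3. At eight weeks I'll record pilot shams and injured mice and collect Basso scores. The gap must be measured against A/J shams, or I'd be counting a strain difference as damage.
4. I'll estimate each support difference with and without adjustment for speed. Injured mice might redistribute their weight or simply walk more slowly, and training could change speed too. If adjustment removes the gap, I won't describe it as a coordination effect.
5. For each measure, I'll set d to half the gap and s to the between-mouse standard deviation. For 80% power, with a two-sided alpha of 0.025 for each of two endpoints, I need roughly n = 19 × (s/d)² per group, plus an allowance for losses.

I'll request the pilot now, size the main study on the larger of the two answers, and keep Basso scoring throughout.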